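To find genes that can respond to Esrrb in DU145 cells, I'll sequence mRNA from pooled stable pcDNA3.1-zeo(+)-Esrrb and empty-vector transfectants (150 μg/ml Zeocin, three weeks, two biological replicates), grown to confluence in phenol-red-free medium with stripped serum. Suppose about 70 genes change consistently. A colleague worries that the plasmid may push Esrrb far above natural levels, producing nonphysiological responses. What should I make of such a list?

Your sequencing measures steady-state RNA in cells that have survived three weeks of selection, so consider what would appear if Esrrb did nothing. Zeocin can damage DNA even in resistant cells, and confluence and stripped serum also alter expression, but both arms share these conditions. Pooling averages out integration effects unless only a few colonies survive. With reasonably diverse, independently made pools, an inert Esrrb should give you its own transcript and a few scattered differences, and would be unlikely to give 70 consistent changes.

Your colleague may well be right about the protein level. The CMV promoter can drive enough Esrrb to occupy weak sites or compete for cofactors, which could account for part of the list. That would matter if you were claiming that these genes are regulated at natural Esrrb concentrations. You are asking which genes can respond, however, and a gene that responds only to abundant Esrrb still qualifies. Even a large excess would leave that conclusion intact.

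I would take the list as genes that respond, directly or indirectly, to sustained Esrrb expression in DU145 cells under these culture conditions, which is what you set out to find. Leave Esrrb itself out of the count, since those reads will come mainly from the plasmid, and describe the system as overexpression. The experiment can go ahead as planned. Titrated expression or binding measurements become necessary only if you later want to call particular genes physiological or direct targets.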